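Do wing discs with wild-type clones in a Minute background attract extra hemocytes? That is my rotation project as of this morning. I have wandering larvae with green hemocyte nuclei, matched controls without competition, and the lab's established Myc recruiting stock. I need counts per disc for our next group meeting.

Keeping every hemocyte would swamp recruitment with variable, loosely attached cells, while vigorous washing would strip everything. I will therefore try three or four gently rotated 10-minute washes in PBS with 0.1% Tween-20 after fixation. Controls should shed more, and that unequal retention is the signal. Since evidence is mostly from Myc and varies among labs, I will first test zero through five washes. I will pick the point where controls are consistently sparse but Myc discs keep cells, then count wash-resistant hemocytes on fresh Minute mosaics and controls treated exactly that way.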